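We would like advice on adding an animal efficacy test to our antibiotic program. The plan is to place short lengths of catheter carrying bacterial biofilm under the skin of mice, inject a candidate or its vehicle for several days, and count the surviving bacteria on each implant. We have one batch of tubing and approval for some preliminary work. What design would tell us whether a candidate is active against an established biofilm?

Spend the preliminary work comparing ordinary tubes with tubes split lengthwise. Ordinary tubes alone could lead you to discard an active candidate: vancomycin can leave Staphylococcus aureus counts unchanged in them yet reduce counts on split pieces. Whether splitting causes that contrast is unsettled.

Open every channel in half of your 0.5 or 1 cm pieces before inoculation. Soak all pieces overnight in fetal bovine serum, expose them to 10⁶ cells/mL of a single species for 90 minutes at 37°C, and rinse. Check adhesion on spares. Place both forms in each mouse in separate pockets, always setting split pieces lumen down on the tissue.

At the plateau in untreated counts, start vehicle, candidate and reference-drug groups of several mice each. Average log10 CFU by mouse and form, and take each treated group mean from the matching vehicle mean. Then repeat the experiment.

For each drug, keep ordinary tubes if both forms respond comparably, and investigate dose, susceptibility and biofilm tolerance if neither does. Where split pieces do clearly better, switch to them and claim activity against tissue-exposed biofilm.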